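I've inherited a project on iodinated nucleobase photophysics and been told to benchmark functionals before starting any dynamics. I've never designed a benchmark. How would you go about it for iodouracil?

I'd test a few functionals against a wavefunction reference at the geometries the dynamics will visit. For iodouracil, that means covering both intersystem crossing and C–I cleavage. Confirm your isomer and solvent first, then start in the gas phase.

Optimize the ground state once and use that geometry throughout. Compare PBE0, B3LYP, CAM-B3LYP, ωB97X-D and M06-2X, using the Tamm–Dancoff approximation, with ADC(2) for about 10 singlets and 15 triplets. For energies, def2-TZVP with its iodine core potential is sensible, with one check using diffuse functions. For spin–orbit couplings, use all-electron ZORA or X2C with a matching basis, or a proper spin–orbit core potential.

Match states by natural transition orbitals, because their order changes between methods. Record energies, oscillator strengths and couplings for the ππ*, oxygen and iodine lone pair, and C–I σ* states. Include high triplets, since strongly coupled ones can control crossing. Add roots until the iodine lone pair to π* states appear in every method. If they have charge transfer character in iodouracil, B3LYP and PBE0 may put them too low even while fitting the bright band.

Repeat at excited-state minima, about 20 Wigner geometries and along a C–I scan from 2.0 to 3.2 Å. Use multistate CASPT2 for the scan, with C–I σ and σ* active, because TDDFT and ADC(2) fail as the bond breaks.

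Set your criteria beforehand, say correct ordering, gaps within 0.2 eV and major couplings within a factor of two. Matching absorption alone isn't enough. If nothing passes, or dissociation dominates, plan on multireference dynamics.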